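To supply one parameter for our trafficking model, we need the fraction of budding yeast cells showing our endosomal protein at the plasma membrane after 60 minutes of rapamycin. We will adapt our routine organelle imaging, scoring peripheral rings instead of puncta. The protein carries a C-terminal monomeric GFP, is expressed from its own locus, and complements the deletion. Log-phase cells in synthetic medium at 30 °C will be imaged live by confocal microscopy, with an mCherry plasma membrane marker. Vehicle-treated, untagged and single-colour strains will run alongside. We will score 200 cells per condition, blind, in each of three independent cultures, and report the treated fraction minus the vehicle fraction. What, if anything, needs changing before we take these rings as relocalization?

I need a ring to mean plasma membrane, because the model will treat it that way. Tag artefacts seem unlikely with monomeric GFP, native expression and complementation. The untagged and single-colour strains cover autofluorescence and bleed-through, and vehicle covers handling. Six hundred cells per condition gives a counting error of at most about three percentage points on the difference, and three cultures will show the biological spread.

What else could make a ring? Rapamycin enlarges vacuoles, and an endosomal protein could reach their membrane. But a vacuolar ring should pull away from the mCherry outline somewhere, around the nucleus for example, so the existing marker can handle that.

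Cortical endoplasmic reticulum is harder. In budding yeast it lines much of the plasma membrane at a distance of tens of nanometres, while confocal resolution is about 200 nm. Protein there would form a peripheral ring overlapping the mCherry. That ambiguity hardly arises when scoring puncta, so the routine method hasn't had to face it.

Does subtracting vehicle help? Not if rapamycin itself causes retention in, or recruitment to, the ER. So I should weigh how plausible that is for this particular protein. It lives on endosomes, which trade cargo with the cell surface all the time, and rapamycin is well known to alter that traffic. Arrival at the plasma membrane needs only a change in the balance of delivery and retrieval. For ER retention I would want some sign of poor folding or overload, and I have the opposite: a native-level fusion that does the protein's job.

Nor would ordinary retention be hidden from me. It typically draws a second ring around the nucleus and leaves a patchy cortex, unlike a continuous outline tracking the mCherry. That leaves recruitment to cortical ER alone, a specialised behaviour that I have no reason to attribute to this protein. Being able to imagine it is too little reason to hold up a well-controlled measurement.

I would run the experiment as written, counting a cell as positive when its GFP ring coincides with the membrane marker. If treated cells exceed vehicle across the three cultures, I would read that as relocalization and pass the difference, with its uncertainty, to the trafficking model.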